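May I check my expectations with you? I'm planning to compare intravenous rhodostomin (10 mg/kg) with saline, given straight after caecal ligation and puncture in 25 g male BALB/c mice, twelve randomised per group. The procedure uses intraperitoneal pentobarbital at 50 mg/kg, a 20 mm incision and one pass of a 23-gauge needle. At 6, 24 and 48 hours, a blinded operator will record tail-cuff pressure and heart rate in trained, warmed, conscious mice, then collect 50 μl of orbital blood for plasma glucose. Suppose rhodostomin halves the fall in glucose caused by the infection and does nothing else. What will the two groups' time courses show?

Caecal ligation and puncture produces peritonitis that builds over hours. Glucose may rise early with stress, then falls as the mice stop eating and hepatic output fails. Pressure and, in mice, heart rate usually fall as sepsis becomes severe.

I do wonder how much the procedures themselves will move those readings. Pentobarbital anaesthesia lasts roughly an hour or two, so residual effects and surgical stress matter mostly at 6 hours. The three bleeds total 150 μl from roughly 1.8 ml of blood, about 8% over two days, and each follows the pressure reading. Those effects are modest, and both randomised groups share them, so they should neither create nor erase the treatment difference.

I'd therefore expect glucose to fall in both groups, but less with rhodostomin. The gap may be small at 6 hours and should be clearest once hypoglycaemia is established, probably around 24 hours. For illustration, if operated mice would sit at 8 mM without infection and the saline group reaches 4 mM, the treated group should be near 6 mM. At 48 hours, the gap will widen or narrow with the infection, and any deaths will make the estimate less precise.

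Since you're supposing that the drug does nothing else, the pressure and heart rate curves should overlap within sampling error, declining together as the animals sicken. Only the glucose curves should separate.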